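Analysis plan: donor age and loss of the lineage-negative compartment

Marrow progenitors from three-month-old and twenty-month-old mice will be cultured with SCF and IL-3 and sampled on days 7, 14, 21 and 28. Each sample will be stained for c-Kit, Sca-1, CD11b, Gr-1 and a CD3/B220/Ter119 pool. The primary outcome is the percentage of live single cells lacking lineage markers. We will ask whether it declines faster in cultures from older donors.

Lineage boundaries will come from isotype controls prepared for every age group and harvest. These tubes will carry the complete panel, with each lineage antibody exchanged for a control of the same isotype, fluorochrome and concentration.

Mast cells may be absent on day 7 yet predominate by days 21 to 28. Their nonspecific antibody binding produces dim staining that a fluorescence-minus-one (FMO) control cannot reproduce. FMO gating would therefore turn their accumulation into an apparent gain of lymphoid or erythroid cells.

Full stains, FMOs and isotype tubes will all receive heparin with Fc block before staining. We will use the lowest dose that brings isotype signal near the FMO while preserving positives in fresh marrow. The cutoff will be the treated isotype tube's 99.5th percentile. These settings are unvalidated, so we will confirm that fresh marrow positives exceed the cutoff and compare an isotype tube lacking heparin.

FcεRIα will be added in a separate channel, and lineage-negative cells will be reported with and without it. FMO gates will be accepted wherever both controls agree.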